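A fly with a colorless gut is easily scored as a fly that has not eaten. In food-choice tests, however, papaverine reduces the visibility of the blue dye indigo carmine, by an unknown mechanism. Meals go unrecorded, and avoidance is exaggerated. More generally, sharing a label does not make two conditions comparable unless the label shows equally well in both.

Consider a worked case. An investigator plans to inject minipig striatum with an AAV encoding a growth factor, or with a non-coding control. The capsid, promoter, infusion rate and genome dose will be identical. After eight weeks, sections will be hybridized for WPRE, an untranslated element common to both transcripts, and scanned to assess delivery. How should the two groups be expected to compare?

The label is shared, but it is attached to the very thing that differs between groups. Whenever that difference affects a label's persistence or distribution, signal stops being a fair measure of intake. Delivery corresponds to the meal, WPRE to the dye, and the rest of the transcript to the food around it.

The resemblance is one of logic only, and the direction comes from limited evidence in rat substantia nigra. There, coding transcripts fill cells while null transcripts give weaker puncta, even at a higher dose, probably because they remain nuclear or decay sooner. The minipig control may well look underdosed too.

Because the cells' handling of RNA is the suspected cause, changing the stain's color would not help. The investigator should predict fainter control labeling in advance, choose a threshold that registers isolated puncta, and calculate the share of the target enclosed by the labeled territory. Vector DNA should be measured in tissue collected early. If delivery is equal, coverage and DNA should be similar even where density is not.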